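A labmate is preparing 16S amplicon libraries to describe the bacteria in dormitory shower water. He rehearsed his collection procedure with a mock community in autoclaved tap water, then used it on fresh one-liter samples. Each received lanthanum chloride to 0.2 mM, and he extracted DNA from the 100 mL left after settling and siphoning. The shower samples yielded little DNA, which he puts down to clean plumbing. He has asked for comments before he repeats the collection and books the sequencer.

Most people would add PCR cycles or adjust the sample pH to encourage settling. Extra cycles cannot recover cells that were siphoned away, and pH changes between 7 and 9 do not improve capture. Lanthanum can perform well in autoclaved tap water and still provide no enrichment in fresh water, so his low yield does not establish that the plumbing is clean.

The change that matters most is to add bicarbonate first, which probably corrects a shortage of alkalinity. He should proceed as follows.

1. Dissolve sodium bicarbonate at 1.68 g per liter to reach 20 mM. Doses below 10 mM are untested.
2. Add 2 mL of 100 mM lanthanum chloride per liter.
3. Mix for 20 minutes and leave undisturbed for 60 minutes.
4. Siphon off the upper 90%, save an aliquot, and homogenize the floc phase before extracting it.

Before sequencing, he should spike several relevant species into non-autoclaved shower water and run replicates with 0, 10 and 20 mM added bicarbonate. Read proportions cannot show how many cells were captured, so he needs species-specific qPCR on both phases. For each species, multiply concentration by phase volume to get copies, then calculate 100 × floc copies / (floc copies + supernatant copies).

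A result around 10% merely matches the volume kept, while one above 60% is encouraging. A negative phase leaves the result undetermined and calls for a larger spike, about 10⁶-10⁷ CFU per liter. Estimating original cell numbers also requires overall recovery against a directly extracted spike.

Even with bicarbonate, some species are captured almost completely and others at half or less. That can distort a community profile, and no single correction factor will repair it. Support for the recipe comes from few species and water supplies, so if his own check shows poor or uneven capture, he should use membrane filtration.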